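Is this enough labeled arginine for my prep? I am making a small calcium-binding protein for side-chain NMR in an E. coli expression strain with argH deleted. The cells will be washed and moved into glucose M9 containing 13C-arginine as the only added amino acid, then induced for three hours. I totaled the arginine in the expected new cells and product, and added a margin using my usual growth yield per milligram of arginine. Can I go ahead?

Yes, use your calculated amount. Such budgets fall short in E. coli that can make its own arginine. There, incorporation is sigmoidal, staying low up to about 40 mg/L and exceeding 85% at 80–120 mg/L, although results vary between labs and need checking locally.

Your argH deletion blocks the last step of arginine synthesis, so the cells cannot dilute the label with arginine of their own making. Supply mainly determines how much protein you get. Wash, feed and induce as planned, and confirm enrichment in the purified protein as usual.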